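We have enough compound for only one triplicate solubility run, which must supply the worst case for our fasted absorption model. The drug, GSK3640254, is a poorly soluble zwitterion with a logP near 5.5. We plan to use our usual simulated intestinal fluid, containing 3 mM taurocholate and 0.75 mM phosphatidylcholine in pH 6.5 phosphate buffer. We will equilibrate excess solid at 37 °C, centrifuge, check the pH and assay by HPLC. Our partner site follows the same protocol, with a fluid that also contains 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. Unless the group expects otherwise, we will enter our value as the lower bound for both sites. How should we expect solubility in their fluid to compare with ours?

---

A logP near 5.5 suggests that more lipid should dissolve more drug, but that assumes the additions simply enlarge the existing micelles. The oleic acid comes to about 1.9 mM and the cholesterol to 0.07 mM. With taurocholate fixed at 3 mM, the ratio of lipid to bile salt rises from 0.25 to about 0.9, enough to reorganize the particles.

At pH 6.5, much of the oleic acid within aggregates is protonated. As the fluid equilibrates, it should pack with phosphatidylcholine and cholesterol, drawing bile salt into larger aggregates and vesicles. A neutral, greasy molecule might benefit from the added hydrocarbon. This drug, however, is a bulky, rigid triterpenoid with two charges that need to stay hydrated. It probably depends on loose, curved interfaces rich in bile salt. Tighter packing would reduce those sites, and the added lipids could compete for what remains. Capacity could therefore fall even as total lipid rises.

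Could oleate compensate by pairing with the drug's amine? Perhaps partly, but taurocholate already supplies negative charge, and a net-neutral drug gains less than a cation would. Oleic acid could also lower the pH, but buffering and the pH check cover that, and zwitterion solubility is fairly flat between its pKa values. Centrifugation might remove some large drug-bearing aggregates, although small vesicles should remain suspended, and any such loss would only lower the partner's reading further.

My forecast is that solubility in their fluid will be lower than in yours. I hold that direction with moderate confidence and cannot give a reliable size, but the risk is enough that your value should not be entered as the lower bound for both sites. Spend the single triplicate run on the partner's recipe, prepared and aged as they do it, and use that result as the provisional worst case, noting that the ordering of the two fluids is unmeasured.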